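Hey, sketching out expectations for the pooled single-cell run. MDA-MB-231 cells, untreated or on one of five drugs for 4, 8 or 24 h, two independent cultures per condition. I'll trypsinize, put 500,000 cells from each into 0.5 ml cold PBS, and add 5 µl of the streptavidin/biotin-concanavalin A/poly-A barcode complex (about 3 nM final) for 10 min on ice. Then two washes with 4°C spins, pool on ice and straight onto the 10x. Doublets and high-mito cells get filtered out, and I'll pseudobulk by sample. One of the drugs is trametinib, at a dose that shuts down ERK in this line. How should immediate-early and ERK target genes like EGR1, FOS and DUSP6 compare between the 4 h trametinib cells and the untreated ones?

The signal begins as mRNA in the dish. MDA-MB-231 cells carry activating KRAS and BRAF mutations, so ongoing ERK activity sustains DUSP6 and contributes to EGR1 and FOS expression. These transcripts are short-lived, and four hours of MEK inhibition allows most of the existing pool to decay.

Trypsinization is the first opportunity to change that pool, because warm detachment can induce FOS and EGR1 while free drug is being removed. Erasing the difference would require substantial new transcription in the treated cells. Trametinib dissociates slowly, however, and a harvest lasting a few minutes leaves little time for rebound. ERK-dependent induction would mostly raise the untreated values, while other stress pathways might add some FOS to both.

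Labelling comes next. Concanavalin A can cluster glycoproteins and trigger signalling, but that generally involves warm cells and micrograms to tens of micrograms per millilitre. Here, 3 nM corresponds to roughly 0.3 µg/mL of lectin, applied for ten minutes on ice, where transcription is nearly stopped. The washes and pooling stay cold, and lysis follows promptly on the chip. There is little opportunity to make new RNA, and every sample receives the same label.

After pooling, ambient RNA or an occasional misassigned cell could carry untreated transcripts into the trametinib profile. A contribution of a few percent would put a floor under the measured expression without concealing a severalfold fall. Filtering should remove few cells for drug-related reasons at four hours, and pseudobulking compensates for sparse detection in individual cells.

EGR1, FOS and DUSP6 should therefore all be clearly lower in the 4 h trametinib samples, in both cultures. As a rough estimate, DUSP6 and EGR1 should fall severalfold to tenfold or more, with DUSP6 the most dependable marker. FOS may show a noisier decrease because its baseline can be low and is sensitive to harvesting. The protocol can run as planned.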